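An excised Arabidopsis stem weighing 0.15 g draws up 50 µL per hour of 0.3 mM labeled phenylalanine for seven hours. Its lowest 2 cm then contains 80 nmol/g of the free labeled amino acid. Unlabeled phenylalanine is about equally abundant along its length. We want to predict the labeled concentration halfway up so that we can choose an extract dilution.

Label entering equals rate × time × concentration, or 105 nmol, giving a stem-wide ceiling of 700 nmol/g. Upper free label equals that input minus basal retention, conversion elsewhere and delivery to other organs. These losses are poorly known, and feeding apparently increases consumption, so subtraction cannot resolve the small remainder.

Instead, write upper concentration = f × basal concentration. Empirically, f is roughly 1/20 to 1/30, probably because the lignifying base captures incoming phenylalanine. This predicts 3–4 nmol/g. Since f is only narrowly established, check an undiluted upper extract first.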